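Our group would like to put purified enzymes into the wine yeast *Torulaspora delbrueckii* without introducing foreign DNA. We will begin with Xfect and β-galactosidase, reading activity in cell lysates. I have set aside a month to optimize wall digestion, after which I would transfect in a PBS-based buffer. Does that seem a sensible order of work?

My bet is that you can save the month. In *Saccharomyces cerevisiae* and *Candida utilis*, Xfect delivers this enzyme to intact cells, with total activity close to that of spheroplasts. In *C. utilis*, moving from the standard PBS procedure to early-log cells in MES raises the total about 2.5-fold, so that would be my first try for your yeast.

Harvest from YPD below OD600 1. Split the cells between PBS and salt-free 10 mM MES, pH 6.0, at 4 × 10⁷ per mL. For each reaction, combine 4 µg of enzyme with the kit's dose of Xfect for half an hour at room temperature, then give the cells an hour with it at 25°C. Include enzyme without carrier in each buffer.

Washing leaves some cargo outside, so follow a PBS wash with 1% trypsin in PBS for 5 minutes at 37°C. Wash, lyse and assay.

I wouldn't rule out spheroplasts taking more inside. If both buffers disappoint, transfect walled cells and spheroplasts in the same osmotically supported buffer and assay equal numbers after trypsin. Spend your first week on intact cells in the two buffers.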